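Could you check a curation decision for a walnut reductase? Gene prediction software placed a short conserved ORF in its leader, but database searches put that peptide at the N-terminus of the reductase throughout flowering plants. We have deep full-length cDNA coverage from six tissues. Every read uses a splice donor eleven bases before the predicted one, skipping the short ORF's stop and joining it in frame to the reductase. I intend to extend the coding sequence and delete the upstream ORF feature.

Your revision is right. Caution about fused homologues is needed when a separate upstream ORF exists in real transcripts and a minority of splice variants join it to the main protein. Genuine regulators can look like that even across distant lineages, so one would then calibrate the fused fraction against known regulators before discarding anything.

Here, every cDNA read carries one continuous ORF. The separate version appears only in a software prediction with an unsupported splice donor, and the homologues agree with your reads. Ordinary reannotation is enough.

1. Move the donor to the position that the reads support.
2. Extend the coding sequence to the upstream start, and translate the revised model to confirm that it has no internal stop.
3. Align the product with its homologues to check that the N-termini correspond.
4. Delete the upstream ORF feature, and record the supporting cDNAs and tissues in the curation note.

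You do not need a calibrated cutoff or a reporter assay to make this correction.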